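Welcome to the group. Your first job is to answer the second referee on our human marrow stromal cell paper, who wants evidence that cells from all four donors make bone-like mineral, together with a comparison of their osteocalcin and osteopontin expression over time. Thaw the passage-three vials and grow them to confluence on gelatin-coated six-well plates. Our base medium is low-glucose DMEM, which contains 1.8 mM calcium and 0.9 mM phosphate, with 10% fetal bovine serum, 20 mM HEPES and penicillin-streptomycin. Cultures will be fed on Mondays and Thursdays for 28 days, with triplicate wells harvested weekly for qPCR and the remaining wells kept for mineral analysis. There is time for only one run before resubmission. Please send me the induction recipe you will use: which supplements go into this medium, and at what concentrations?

The obvious recipe is dexamethasone, ascorbate and 10 mM β-glycerophosphate, so I have checked each against what the referee wants. Dexamethasone supports human stromal cell differentiation but can suppress osteocalcin, which favours 10 nM over 100 nM. Ascorbic acid would decay between twice-weekly feeds, which the stable 2-phosphate solves. Calcitriol would raise osteocalcin, but it directly induces both of our markers and could obscure their time courses, so I would omit it. The calcium is already sufficient, and I see no problem with gelatin or HEPES.

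The phosphate source matters more. Using β-glycerophosphate assumes that equal additions give the four donors equal exposure, yet its release depends on alkaline phosphatase, which varies with donor and time. Over three or four days, an active culture could approach 11 mM free phosphate while another stays far lower. High phosphate can deposit calcium salts without bone-like matrix, and phosphate itself induces osteopontin, though results on uneven release and its effects differ between laboratories. We could therefore get convincing staining and donor differences that partly reflected medium chemistry, with no time to repeat the run.

Supplying a moderate amount of inorganic phosphate removes that dependence. About 3 mM should support mineralization, although with 1.8 mM calcium some nonspecific deposition remains possible. Comparing induced cultures with the same cells given phosphate alone would show whether the mineral depends on induction, and cell-free wells would reveal simple precipitation.

I will supplement the base medium with 10 nM dexamethasone, 100 µM L-ascorbic acid 2-phosphate and 2.1 mM sodium phosphate at pH 7.4, giving 3.0 mM phosphate before the small serum correction. These will be added fresh at each feed from confluence, with no β-glycerophosphate. Alongside, I will keep phosphate-only wells for each donor and cell-free gelatin wells in complete induction medium. I am fairly confident this gives an interpretable comparison, though it cannot guarantee that every donor mineralizes.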